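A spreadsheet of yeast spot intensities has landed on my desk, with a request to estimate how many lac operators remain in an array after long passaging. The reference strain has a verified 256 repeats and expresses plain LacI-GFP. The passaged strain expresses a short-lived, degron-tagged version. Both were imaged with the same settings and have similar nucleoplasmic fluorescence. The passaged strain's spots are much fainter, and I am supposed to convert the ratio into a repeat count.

That conversion assumes the same fraction of operators is filled in both strains, and similar backgrounds do not establish this. A repressor degraded on the DNA leaves an empty site. Turnover thus multiplies the apparent Kd by 1 + kdeg/koff, with kdeg the degradation rate constant and koff the dissociation rate constant. For slowly dissociating LacI, spots can end up around fifteenfold fainter. I could mistake an intact array for one with fewer than twenty repeats.

Dividing out a fixed factor would be unsafe. It depends on concentration, the evidence covers only one degron, and the tag may itself disturb binding.

I will ask for the degron construct to be replaced with the reference's stable protein, using weak promoters to hold background down. We will image a range of expression at fixed settings and find where each strain's background-subtracted spot intensity levels off. Then repeats = 256 × (passaged plateau/reference plateau). A second array of known length will test that proportionality. Until both curves flatten, I will not report a count.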